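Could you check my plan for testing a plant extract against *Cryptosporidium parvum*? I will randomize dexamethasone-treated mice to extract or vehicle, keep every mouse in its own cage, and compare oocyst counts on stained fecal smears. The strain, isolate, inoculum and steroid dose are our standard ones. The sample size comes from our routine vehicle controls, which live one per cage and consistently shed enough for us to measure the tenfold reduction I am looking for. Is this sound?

Yes, it is. Dexamethasone-treated mice shed *C. parvum* less often and in far lower numbers alone than in groups, which can leave a treatment little to reduce. That is normally a reason to house them in fours and analyze by cage. Your own controls, however, already shed reliably when caged alone under this protocol, and both arms will be housed alike.

Randomize individual mice, count the smears blind, and average each animal's repeated counts. Compare the arms with the mouse as the experimental unit, and go ahead with single cages.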